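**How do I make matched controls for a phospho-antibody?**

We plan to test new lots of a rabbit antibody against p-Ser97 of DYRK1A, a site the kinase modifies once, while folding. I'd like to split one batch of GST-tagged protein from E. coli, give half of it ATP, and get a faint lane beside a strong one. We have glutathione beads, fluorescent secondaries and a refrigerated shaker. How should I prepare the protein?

**Best answer**

You need to pause a one-time event and restart it later, since erasing the mark afterwards needn't restore the ability to make it. But a broad way of pausing, such as chilling, can also stop earlier steps on which the event depends. The material then starts blank and stays blank.

That is probably what happens to cold-expressed wild-type DYRK1A. Ser97 seems to need prior tyrosine phosphorylation in the activation loop, which cold may suppress too. Whatever the reason, ATP adds no p-Ser97 signal, so you would have two faint lanes and might reject a good antibody.

Keep the cold, but imitate the earlier step with Y319E or Y319D. Leave Tyr321 alone, because acidic replacements there aggregate. Express from a cold-shock vector with 1 mM IPTG for 24 hours at 6 °C, purify cold, and skip phosphatase. Split the beads in kinase buffer containing 5 mM MgCl₂, and incubate both halves for two hours at 37 °C, one with 100 µM ATP. Confirm the difference with a trusted antibody lot before judging new ones.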